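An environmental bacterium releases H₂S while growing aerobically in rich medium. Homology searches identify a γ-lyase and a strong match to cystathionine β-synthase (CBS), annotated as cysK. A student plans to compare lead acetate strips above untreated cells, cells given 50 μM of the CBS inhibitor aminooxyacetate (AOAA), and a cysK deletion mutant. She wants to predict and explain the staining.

Question 1. Which strips should be darker than the untreated one?

Both the AOAA strip and the mutant strip should be. Staining reflects sulfide made minus sulfide consumed, and CysK consumes it to build cysteine from O-acetylserine. Deletion removes that sink, while AOAA attacks its pyridoxal phosphate cofactor. The γ-lyase goes on supplying sulfide. Treating the CBS match as a producer gives the wrong direction.

Question 2. Do the rich medium and low dose justify predicting no change?

They do not. Available nutrients do not ensure that cysteine synthase is idle. In Shewanella oneidensis, CysK restrains H₂S release even in LB, and this dose is sufficient to increase it. She should keep control staining below saturation, adjust for cell density and measure any rise with methylene blue.

Question 3. How can she test the explanation?

Complementation should reverse the mutant's increase, and AOAA should barely affect the mutant. These checks are needed because the precedent is a single species and the drug's target is inferred. An organism with a true CBS could show a decrease.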